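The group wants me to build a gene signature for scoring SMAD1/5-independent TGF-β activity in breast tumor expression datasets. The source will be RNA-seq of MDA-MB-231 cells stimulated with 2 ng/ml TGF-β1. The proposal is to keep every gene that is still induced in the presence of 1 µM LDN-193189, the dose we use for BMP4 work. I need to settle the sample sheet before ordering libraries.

Every tumor score will inherit my definition of "still induced," so the SMAD1/5 arm really has to be off in those cultures. The proposed treatment won't achieve that. Although it blocks BMP4-driven SMAD1/5 phosphorylation in MDA-MB-231, it is only a partial block when TGF-β is the stimulus. Genes responding to the leftover activity could slip into a signature meant to exclude them.

So I need two compounds: LDN-193189 at 1 µM and SB-431542 at 0.25 µM. Together they bring induced phospho-SMAD1/5 below detection with phospho-SMAD2 largely spared. Going up to 10 µM SB-431542 would also shut down the SMAD2/3 arm, whose targets I want to keep.

Before paying for libraries, I'll blot matched one-hour lysates for both phospho-SMADs. I'll also check by qPCR that ID1 and ID3 induction has dropped steeply and that JUNB still responds.

The sheet will list vehicle and the two-compound treatment, each with and without TGF-β, and I'll draw the signature from genes induced under both pretreatments.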